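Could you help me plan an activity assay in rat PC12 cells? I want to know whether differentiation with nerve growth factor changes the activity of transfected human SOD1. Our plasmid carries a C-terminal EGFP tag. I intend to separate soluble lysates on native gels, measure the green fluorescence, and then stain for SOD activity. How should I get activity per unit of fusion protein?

First find out where the rat's own SOD1 runs. It clears the activity stain just as your fusion does, but it is invisible in the fluorescence scan. If the two share a position, you will count rat activity as human activity.

That happens in mouse NSC-34 lysates on 7.5% Tris-glycine native gels, where human SOD1-EGFP lies too near the host enzyme for accurate densitometry. PC12 lysates may or may not behave that way, so let a pilot gel decide.

1. Prepare transfected and untransfected cultures, each with and without nerve growth factor, and otherwise treat them identically.
2. Load equal amounts of soluble protein, placing each transfected sample beside its control. Use a 4.5% stacking gel and a 7.5% resolving gel, both at pH 8.8.
3. Run at 4°C, at 60 V for 30 minutes and then 125 V for 2.5 hours.
4. Scan fluorescence, including an exposure long enough to locate faint fusion monomers.
5. Stain that same gel for activity and overlay the images.
6. Mark every fusion position you intend to measure, and inspect those positions in the untransfected lanes.

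If the controls show no rat band at all, fix the loading or staining and repeat before judging the tag.

If control clearing reaches any marked position, you have overlap, although the gel will not tell you why. Try different gel conditions or SOD1-tdTomato, which has given separately measurable bands in NSC-34 work, and repeat the pilot.

If the rat band is visible and all marked positions stay at background, keep EGFP. Once a construct passes, divide its clearing by the corresponding fluorescence, leaving out the rat band, and compare that ratio between differentiated and undifferentiated cells.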